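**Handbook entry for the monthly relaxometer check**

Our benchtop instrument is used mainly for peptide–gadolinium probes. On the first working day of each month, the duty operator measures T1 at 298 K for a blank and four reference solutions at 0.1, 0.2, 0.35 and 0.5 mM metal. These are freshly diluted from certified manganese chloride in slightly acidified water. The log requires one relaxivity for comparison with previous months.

Dissolved paramagnetic ions each add to water's relaxation rate, giving a straight line while their surroundings and motion remain unchanged.

1. Use the usual four solutions. Peptide chelates need wider series and individual r1 values because self-association can slow their tumbling, but dilute manganese chloride forms no such assemblies.
2. Fit 1/T1 in s⁻¹ against mM manganese, including the blank, because constant relaxivity makes the slope equal to r1.
3. Log that slope with its uncertainty, field and temperature, because monthly comparisons require matching conditions.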